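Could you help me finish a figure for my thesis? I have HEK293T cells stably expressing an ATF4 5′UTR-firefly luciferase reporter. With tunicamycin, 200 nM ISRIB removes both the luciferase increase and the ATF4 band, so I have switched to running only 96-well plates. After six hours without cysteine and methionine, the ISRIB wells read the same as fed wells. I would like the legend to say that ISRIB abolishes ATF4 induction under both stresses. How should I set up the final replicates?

Put the Western back in for the starvation arm, because that half of your legend may be wrong. Without cysteine and methionine, ISRIB can hold this reporter at baseline while endogenous ATF4 drops only partway. Your tunicamycin validation cannot tell you what the protein does in starved cells. Here is what I would do.

1. Set up six conditions in every replicate: fed, starved and tunicamycin-treated cells, each with vehicle or 200 nM ISRIB. The tunicamycin pair shows what a full block looks like.
2. Collect luciferase and protein samples at the same six-hour point, so that timing cannot explain a disagreement.
3. Look at the reporter's fold induction before rescaling anything to 100%. Starvation tends to induce it weakly, and a leftover response is easily missed in a narrow range.
4. Quantify unsaturated ATF4 bands against a loading control. For each stress and each readout, calculate (S − I)/(S − U), with S for stress plus vehicle, I for stress plus ISRIB, and U for fed cells plus vehicle. Do not rely on the ratio when S − U is about as small as your replicate variation.
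5. Plot the two estimates separately, and write the statement about ATF4 protein from the Western.

Expect an intermediate band in the starved ISRIB lane. Provided the tunicamycin response is blocked, your compound is working. Phosphorylated eIF2α should persist too, since ISRIB acts downstream of it.

The cause of the mismatch is unresolved. If you want to pursue it, titrate ISRIB to look for a plateau, and measure ATF4 mRNA and protein decay, neither of which your reporter follows. A luciferase control without the upstream open reading frames can show whether starvation limits synthesis generally.

The evidence for this gap is narrow, timing may contribute to it, and there is no established size to expect. Your matched samples will supply the number for your legend.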